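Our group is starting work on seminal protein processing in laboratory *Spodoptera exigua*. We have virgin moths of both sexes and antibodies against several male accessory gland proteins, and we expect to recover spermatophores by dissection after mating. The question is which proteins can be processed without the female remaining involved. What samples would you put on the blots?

Use spermatophores that males finish after you gently remove their mates five minutes into copulation. Keep each male alive, and he will complete the package outside the female. Collect it then, and blot it against virgin male accessory glands, your reference before transfer. Dissection alone leaves the question open, because those spermatophores form in contact with her secretions. PBP4 is still cleaved in the external ones, probably by a male enzyme, but that finding covers only PBP4. Test each of your proteins, and count any that is newly cleaved as not needing her continued presence.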